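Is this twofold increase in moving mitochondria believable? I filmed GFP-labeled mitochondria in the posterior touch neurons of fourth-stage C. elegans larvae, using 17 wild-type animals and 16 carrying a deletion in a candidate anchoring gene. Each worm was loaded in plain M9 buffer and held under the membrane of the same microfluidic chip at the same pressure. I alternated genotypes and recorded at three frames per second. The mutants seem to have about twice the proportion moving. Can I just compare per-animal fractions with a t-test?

Best answer: Yes, that test suits your design.

A twofold difference needs a second look when the groups were immobilized differently. In these neurons, 3 mM levamisole can roughly double the moving fraction while lowering anterograde speed, even inside a chip. Your worms were all in plain buffer under the same membrane pressure, so a paralytic cannot explain the difference. You have no need for extra drug controls.

Go ahead with the ordinary analysis.

1. Hide the genotype labels, then select the same axonal region and recording duration for every animal.

2. Apply one definition of movement. At your frame rate, a displacement of at least 0.6 μm over five frames is workable. Confirm that stationary mitochondria jitter by less than this in both strains.

3. Check that small, faint mitochondria are equally visible in the two genotypes, since these tend to be the ones that move.

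4. For each worm, divide the number moving by the total number. Your sample sizes are 17 and 16, however many organelles you scored.

5. Plot those fractions and, unless they are badly skewed, run Welch's t-test. Report the difference in means with its confidence interval. If you later add a rescue strain, use analysis of variance with corrected pairwise tests.

6. Give speed and flux separately, each split by direction. Flux per hour per 100 μm is 100 × number moving ÷ (hours recorded × micrometers observed). Your numbers are reasonable for detecting a doubled fraction, but flux is noisier, so use its observed variance to plan any follow-up.

If the difference holds, report it as a higher moving fraction in the deletion strain, and state the buffer and membrane pressure in your methods.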